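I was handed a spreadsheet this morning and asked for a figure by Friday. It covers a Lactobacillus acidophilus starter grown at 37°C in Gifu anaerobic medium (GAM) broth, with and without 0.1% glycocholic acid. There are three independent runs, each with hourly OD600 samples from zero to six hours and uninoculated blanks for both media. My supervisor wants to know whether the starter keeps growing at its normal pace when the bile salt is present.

A glycine conjugate at 0.1% in GAM makes me reread the compound name. The one to watch is glycodeoxycholic acid, which can slowly set these cultures solid and prevent further sampling. The evidence for that is slight, but I would use it at 0.05% and check that the tubes still poured. This sheet says glycocholic acid, a different compound that is usable at 0.1%. I have no reason to change the dose or ask for a repeat.

I will do the standard analysis. From every reading I will subtract the blank for that medium. Within each run, I will then calculate 100 × corrected treated OD600 / corrected control OD600 for each hour. One panel will show both growth curves, and another will show the mean percentage with the three runs as points.

If the values stay around 100%, I will say that the starter keeps pace at this dose. If they fall, I will report reduced growth. I will label the axis as relative turbidity, since nobody counted viable cells.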